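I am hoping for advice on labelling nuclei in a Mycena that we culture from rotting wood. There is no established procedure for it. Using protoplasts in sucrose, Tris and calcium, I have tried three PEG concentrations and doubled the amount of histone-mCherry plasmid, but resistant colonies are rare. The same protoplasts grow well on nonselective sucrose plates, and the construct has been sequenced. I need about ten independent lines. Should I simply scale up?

Before scaling up, change the ingredient that all your attempts have shared, which is the sucrose. Your nonselective plates show that the cells can rebuild their walls. They cannot tell you whether that sugar suits transformation, and with an unsuitable one, adjusting PEG or DNA may achieve very little.

Divide a fresh digest among Tris-calcium buffers made with sucrose, sorbitol or mannitol at 200 g/L. Treat each portion with PEG4000 at 20%, 40% and 60%, dissolved in its own buffer, with three tubes per combination. Give every tube the same number of protoplasts and the same plasmid dose, and plate everything on your current agar with selection. Add a 1.10 M sucrose set to match the molarity of the other sugars. Mannitol will need warming and may crystallize, but that is no reason to drop it.

Scale up whichever condition yields the most transformants, then confirm lines against untransformed mycelium by PCR and red fluorescence after six transfers. Mannitol can improve Ilyonectria yields by more than tenfold, although support for that is narrow, and only your own counts can choose for Mycena.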